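What can come and go between two observations?

The RNA-binding protein PP7 stays on its target hairpin for only seconds in living cells, for unknown reasons. A microscope taking a picture every fifteen seconds misses most of these visits, so a working interaction can look unproductive.

In mice that sicken days after a toxic dose, blood markers of heart injury can rise and normalise before symptoms, probably because leakage subsides and the markers clear. Both signals are briefer than the sampling gap.

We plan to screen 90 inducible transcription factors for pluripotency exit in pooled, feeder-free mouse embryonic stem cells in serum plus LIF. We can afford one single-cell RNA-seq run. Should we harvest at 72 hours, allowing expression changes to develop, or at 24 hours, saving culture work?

A single observation must catch an induced event, and evidence that turns over can vanish beforehand.

- The binding visit or marker surge corresponds to a burst of differentiating cells.
- Unbinding or clearance corresponds to those cells dying and being outgrown.
- The empty frame or normal blood test corresponds to a potent factor wrongly dismissed.

Binding visits recur, so watching longer offers more chances. A depleted population only gets harder to sample.

Choose 24 hours. Strong factors remodel expression within 12–24 hours even in LIF, and waiting three days selectively removes their cells. Record each factor's cell count with its score, and treat negatives as provisional, since slower factors may need a later run near 72 hours.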